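A sample never enters a measurement alone, and its companions can weaken the response. In mass spectrometry of blood plasma, removing most of the sodium can strengthen the signals of some polar amino acids, even those detected with sodium attached. Sodium probably hinders the formation of the ions that the instrument counts. Signal thus depends on what else is delivered.

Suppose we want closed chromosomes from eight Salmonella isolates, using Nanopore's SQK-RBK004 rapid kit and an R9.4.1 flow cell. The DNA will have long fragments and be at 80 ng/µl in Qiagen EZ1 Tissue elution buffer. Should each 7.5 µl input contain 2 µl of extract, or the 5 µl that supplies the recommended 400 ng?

Taking more extract also takes more of its liquid, and a sensitive reaction can lose more to that liquid than it gains in material. Here the buffer accompanies DNA into the transposase reaction, as sodium accompanies amino acids, so the larger portion risks fewer reads and unfinished chromosomes.

More than 2 µl of EZ1 eluate reportedly inhibits this preparation, possibly through sodium azide, although the size of the effect is unconfirmed. No counterpart of desalting should be needed, because about 125 ng can close a chromosome. Mix 2 µl of extract with 5.5 µl of nuclease-free water, proceed with those 160 ng, and aim for 50× coverage per isolate.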